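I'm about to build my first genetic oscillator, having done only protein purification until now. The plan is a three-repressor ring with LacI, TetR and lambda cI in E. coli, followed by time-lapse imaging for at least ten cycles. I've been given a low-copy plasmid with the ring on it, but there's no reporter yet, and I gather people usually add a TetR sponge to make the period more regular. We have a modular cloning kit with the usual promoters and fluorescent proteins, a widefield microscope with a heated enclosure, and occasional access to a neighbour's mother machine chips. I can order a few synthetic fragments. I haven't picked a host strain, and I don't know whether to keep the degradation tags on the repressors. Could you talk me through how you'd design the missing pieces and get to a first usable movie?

For regular oscillations, I'd use untagged repressors, a reporter on the ring plasmid and a separate TetR sponge. Check Addgene for repressilator plasmids built this way, which could save you the cloning or serve as a positive control.

Sequence your ring first, then remove any degradation tags. Add a fast-maturing yellow protein such as mVenus, also untagged, under PLtetO-1 and flanked by terminators. For the sponge, put a copy of that promoter on a compatible ColE1-type plasmid with a different resistance marker. It soaks up the last few TetR molecules, whose random loss otherwise makes the timing noisy. I'd also order a version with two bare tetO sites, a 10 to 30 bp spacer between them and a terminator downstream. That matches the promoter's operator count, but bare sites tend to sequester TetR more strongly. Too much sequestration can stall the ring, so keep whichever gives the steadier period. A constitutive red protein helps with tracking cells through the dark phases.

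Use a host lacking lacI, tetR and lambda prophage. MC4100 is a reasonable choice, and being nonmotile helps it stay in the channels.

Without tags, expect roughly 14 generations per cycle, so ten cycles take about three days at a 30-minute doubling time. Keeping the tags gives faster but noisier cycles. Either way you'll need the mother machine, since agarose pads overgrow within hours. Practise on 1.5% pads first, looking for lineages that brighten and dim, and compare cells with and without the sponge.

For the real movie, ask your neighbour to help passivate the chip with BSA and load concentrated cells from a fresh transformant. Feed rich defined medium with antibiotics at about 5 to 10 µL per minute, with enough for four days. Warm the enclosure to 37 °C for several hours beforehand, then image every 5 to 10 minutes at 60x or 100x, using autofocus, low illumination and exposures around 100 ms. Follow at least a hundred channels, as some mothers will die.

If cells slow down or filament, reduce the light first. If they grow well but stay bright or dark, resequence the ring and try a lower-copy sponge. Do one overnight trial before the long run to catch leaks and focus drift.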